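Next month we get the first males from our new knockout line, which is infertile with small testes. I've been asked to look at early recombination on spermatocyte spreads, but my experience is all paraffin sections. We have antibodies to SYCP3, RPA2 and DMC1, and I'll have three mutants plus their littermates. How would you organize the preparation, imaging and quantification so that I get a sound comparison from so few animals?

Process each mutant alongside its littermate, after practicing on spare wild types. Make drying-down spreads from one testis (30 to 45 minutes in hypotonic buffer, dispersal in 100 mM sucrose, then two humid hours on slides wet with 1% paraformaldehyde, 0.15% Triton, pH 9.2). Freeze spare slides at −80°C and fix the other testis for sections.

Stain SYCP3 with RPA2 and DMC1 separately, starting around 1:200. Code the slides, choose nuclei by SYCP3 alone, and keep exposures identical.

Count axis-associated foci in 15 to 20 nuclei per stage per mouse, comparing leptotene, early zygotene and late zygotene separately, because arrest skews the mix. Arrested cells can resemble zygotene, so score those with complete but unsynapsed axes separately. Plot every nucleus but test mouse means, since your n is three.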